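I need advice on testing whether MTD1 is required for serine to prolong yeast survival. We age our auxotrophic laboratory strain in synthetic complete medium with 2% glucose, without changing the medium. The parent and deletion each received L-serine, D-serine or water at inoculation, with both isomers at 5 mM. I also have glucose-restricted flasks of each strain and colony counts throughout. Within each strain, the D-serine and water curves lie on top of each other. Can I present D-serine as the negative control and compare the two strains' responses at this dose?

Yes, you can use the ordinary comparison of treatment effects between genotypes.

The trouble with D-serine arises at about 10–30 mM in this kind of culture. There it can extend lifespan itself, despite being unable to replace L-serine nutritionally, and subtracting it removes part of the benefit you meant to measure. You used 5 mM, where it is expected to match untreated cells. That threshold can vary with strain and medium, but your water curves already confirm the expectation in both strains.

Proceed as follows.

1. Convert the counts to colony-forming units per millilitre. Express each flask's values as a fraction of its first stationary-phase measurement, using the same starting day throughout.

2. Estimate mean lifespan for each flask from the area under its survival curve, provided that viability has fallen close to zero. Treat independent flasks as replicates, and average repeated plates from the same flask.

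3. Within each strain, subtract the control lifespan from the L-serine lifespan and give a confidence interval. Show both control curves in the figure. Either baseline will give essentially the same estimate.

4. Fit a model containing genotype, treatment and their interaction. The interaction tests whether the deletion changes the response. Keeping each strain's own baseline matters because a deletion can alter lifespan without any supplement.

5. Examine the glucose-restricted mutant. If it outlives the water-treated mutant, the strain is still capable of lifespan extension, which makes a missing serine response easier to interpret.

6. Write the conclusion for the concentration tested. If the parent benefits, the mutant's interval excludes a meaningful gain, and the interaction supports a difference, report that extension by 5 mM L-serine requires MTD1 under these conditions.

The cultures you already have cover all of these comparisons, so you can begin the analysis now.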